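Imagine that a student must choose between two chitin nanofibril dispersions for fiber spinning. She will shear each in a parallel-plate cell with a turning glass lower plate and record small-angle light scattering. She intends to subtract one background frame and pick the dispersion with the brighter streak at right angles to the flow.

**Why might she choose wrongly?**

The apparatus can create that same streak at certain plate angles, which one background frame can miss.

**What should she do first?**

She should image the empty cell through 360° at her measurement settings. If it shows streaks, she should try cleaning or a clear plate position, then image it again.

**What if they remain?**

She can mask the affected sectors identically for both dispersions, stating the angles. That removes the real streak signal there too, so she should then base her choice on another measure of alignment.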